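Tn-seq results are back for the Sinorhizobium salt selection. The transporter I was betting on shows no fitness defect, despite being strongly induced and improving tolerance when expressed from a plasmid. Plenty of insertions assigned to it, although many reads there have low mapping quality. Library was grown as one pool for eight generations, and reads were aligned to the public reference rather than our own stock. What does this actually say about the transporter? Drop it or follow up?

Follow it up, because the screen may not have measured this gene properly. Low mapping quality usually means that reads fit more than one location, so my best bet is a second copy or close paralog, which is common in Sinorhizobium. That could hide a defect twice over: insertions from different copies get mixed together, and the intact copy may cover for the disrupted one. Your stock could also carry a duplication that the reference lacks.

Start with the data you have. BLAST the gene against the whole reference, including the megaplasmids, and see where else the ambiguous reads align. Recalculate fitness using only confidently mapped reads (MAPQ at least 20 to 30) in the central 80% of the gene. If a defect appears, misassignment was masking it. If few sites remain in a copy, that copy is untested. Sequencing your stock with long reads and remapping will settle copy number and reveal any divergence from the reference.

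If well-mapped insertions are still neutral, consider sensitivity. A 5% growth disadvantage over eight generations gives only about 25% depletion, which is easily lost in noise. Check whether expected osmotic stress genes, such as those for trehalose synthesis, dropped out. The transporter could also be redundant with an unrelated system or, if it imports a compatible solute, have had no substrate in your medium. Induction and a benefit from a plasmid show that it responds to salt and can help, but neither shows that it is required.

The deciding experiment is a clean deletion, or both singles and the double if there is a second copy. With tandem copies, check which one each clone has lost, anchoring PCR outside the duplication or across its junction. Knockouts can sometimes all land in one copy and miss the one that matters, so normal tolerance in many clones does not show redundancy. If one is never hit, try a homology arm specific to its position.

Test the mutants against the parent at several salt concentrations, both alone and in 1:1 competition for 20 to 30 generations, using the medium in which the plasmid helped. Complement any defect from the native promoter. If removing every copy changes nothing, I would drop it as a major determinant under these conditions.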